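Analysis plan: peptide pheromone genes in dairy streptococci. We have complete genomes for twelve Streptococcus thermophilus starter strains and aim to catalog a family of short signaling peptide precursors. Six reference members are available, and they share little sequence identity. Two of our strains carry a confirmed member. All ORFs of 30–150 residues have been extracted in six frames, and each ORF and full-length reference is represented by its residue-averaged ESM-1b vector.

An embedding has a length as well as a direction, and cosine similarity uses only the direction. This may be why, among tens of thousands of ORFs, it can bury a true relative regardless of which reference is the query.

We will therefore keep the vectors as computed and sort ORFs by ascending Manhattan distance, Σ|qᵢ − xᵢ|, between reference q and ORF x. Euclidean distance will be the alternative. Unit normalization is excluded because it makes Euclidean and cosine rankings identical.

Support for this choice comes from a few microcins, and findings differ between laboratories, so a control will settle the metric for our family. Each confirmed member must rank in the top five of its entire genome when queried with the other references. We will not subsample, since a few hundred ORFs can conceal a failure. Another metric will be adopted only if it does at least as well.

We will plot the 50 lowest distances per reference and inspect ORFs that repeatedly rank in the top two, ahead of a gap. No strain will be reported as negative until the control passes.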